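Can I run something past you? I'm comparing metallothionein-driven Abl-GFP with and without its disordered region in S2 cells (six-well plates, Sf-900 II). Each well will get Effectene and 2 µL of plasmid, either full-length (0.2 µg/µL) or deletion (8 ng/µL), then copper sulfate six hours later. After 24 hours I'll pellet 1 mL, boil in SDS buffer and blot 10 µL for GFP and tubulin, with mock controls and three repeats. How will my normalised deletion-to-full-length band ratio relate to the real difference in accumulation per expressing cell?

Cells in a full-length well encounter 400 ng of plasmid, while those in a deletion well encounter only 16 ng, a 25-fold difference. During the six hours before induction, fewer deletion cells are likely to acquire plasmid, and those that do will generally receive fewer copies. If the Effectene volume is fixed, they also meet a very different lipid-to-DNA ratio, so delivery need not scale proportionally.

Copper then induces whichever templates reached the nucleus. At harvest, expressing and non-expressing cells enter the same pellet and all contribute tubulin. Normalisation therefore gives GFP per total cell, and neither mocks nor repeats correct for the expressing fraction. The bias would be small only if 16 ng nearly saturated transfection, which is unlikely in a six-well plate.

The band ratio will probably substantially understate the deletion's relative accumulation per expressing cell, because it equals that ratio multiplied by the ratio of expressing fractions. Lower copy number further masks any intrinsic advantage. As a rough illustration, with output proportional to DNA, a fivefold advantage at equal dose would read as 0.2. The remedy is to match plasmid copy numbers, total DNA and reagent, then measure the GFP-positive fraction and intensity by flow cytometry.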